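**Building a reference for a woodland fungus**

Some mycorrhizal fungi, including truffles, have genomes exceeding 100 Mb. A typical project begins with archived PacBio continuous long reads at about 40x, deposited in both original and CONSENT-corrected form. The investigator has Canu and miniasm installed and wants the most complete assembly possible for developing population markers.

Use the original reads for Canu. Although the corrected deposit saves computing time and may assemble well in miniasm, using it in place of Canu's correction risks a tenfold or greater fall in NGA50 and an assembly roughly one-third short. For miniasm, assemble both versions and polish the raw-read result, as advance correction can cause fragmentation there as well. Judge the candidates by total length, contiguity and base accuracy. Support for this advice is sparse, so make the comparison on the full real dataset; small or simulated tests can misrank pipelines.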